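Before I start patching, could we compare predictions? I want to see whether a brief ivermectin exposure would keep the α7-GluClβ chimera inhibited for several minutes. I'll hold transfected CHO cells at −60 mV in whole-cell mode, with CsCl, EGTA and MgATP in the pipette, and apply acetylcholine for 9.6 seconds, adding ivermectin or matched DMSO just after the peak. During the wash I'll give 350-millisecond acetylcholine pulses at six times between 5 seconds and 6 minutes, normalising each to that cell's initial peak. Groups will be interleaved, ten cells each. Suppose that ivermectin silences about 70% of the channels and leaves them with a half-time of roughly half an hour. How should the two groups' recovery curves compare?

Let's draw two processes on the same time axis. After 9.6 seconds of acetylcholine, both groups will have some desensitised receptors, which should recover during the wash. The ivermectin group also has 70% of its channels silenced. With a 30-minute half-time, the silenced share at six minutes is 0.70 times 0.5 to the power 0.2, or about 0.61. So the available share only moves from 30% to about 39%.

Could rundown imitate that? Long agonist exposure and whole-cell dialysis can both cost us current, but the DMSO cells get the same exposure and recording time, and the groups are interleaved. EGTA and MgATP should help as well. Controls would have to lose around 60% of their response to look like our predicted drug curve, and even then a shared loss would lower the drug curve too. If we lost an illustrative 20%, we'd finish at 0.80 versus 0.31, which is still an obvious gap.

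Could the test pulses themselves disturb recovery? Six pulses add only 2.1 seconds of agonist. Any extra desensitisation is shared and matters mostly at the closely spaced early points. Reopening would have to accelerate ivermectin's departure by hundreds of times to release much drug in that time, and nothing in our assumptions suggests that.

We should therefore see the DMSO curve climb towards its initial peak as desensitisation wears off, perhaps finishing a little short. The ivermectin curve may show a small early rise for the same reason, but should then flatten near 0.3 and creep to at most about 0.4 by six minutes. That persistent gap would show that a brief exposure inhibits the chimera for several minutes, although six minutes is too short to measure a half-hour half-time accurately.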